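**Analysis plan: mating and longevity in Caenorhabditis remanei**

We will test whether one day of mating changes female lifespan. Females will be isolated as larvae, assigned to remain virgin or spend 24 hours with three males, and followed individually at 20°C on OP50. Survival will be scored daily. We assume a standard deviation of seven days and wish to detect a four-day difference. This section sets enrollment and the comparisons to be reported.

For 80% power at two-sided 5% significance, each group requires 16 × (7 / 4)² = 49 age-related deaths.

A routine 10% surplus could leave us far short. In spermless C. elegans, vulval rupture can remove over half of virgins, while even brief mating replaces that loss with internal hatching in about half. Only 40–45% may die of old age. Results vary among laboratories and may not transfer to C. remanei, so we will provisionally assume a cautious retention of 0.33.

We will therefore enroll 49 / 0.33, or about 150, virgins and as many successfully mated females. Provisionally allowing for 30% mating failure requires about 215 pairings. A pilot followed until every animal dies will revise these figures, since stopping early could miss late ruptures.

Rupture will mean extrusion of the intestine through the vulva. Every loss will be dated and tabulated by cause and group, because equal totals can conceal differently selected survivors. Lifespan will be reported as conditional on escaping rupture and hatching, and the comparison will be repeated counting both as deaths.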